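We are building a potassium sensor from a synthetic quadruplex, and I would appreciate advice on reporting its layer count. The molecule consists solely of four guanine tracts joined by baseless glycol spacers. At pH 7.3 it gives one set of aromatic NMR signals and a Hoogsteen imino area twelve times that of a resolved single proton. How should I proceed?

Dividing a neutral imino count by four is standard, though it can miss a quartet capped by paired loop cytosines. Their protonation exchange can wipe out that quartet's signals, making a titration into acid necessary.

Your loops have no bases, and the molecule has no cytosine anywhere, so this cause is absent. Use the spectrum you have. With total imino area A and single-proton area a, A/(4a) gives 12/4, or three quartets. Report three, confirming the cyclic H1–H8 NOEs in your present buffer as usual.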